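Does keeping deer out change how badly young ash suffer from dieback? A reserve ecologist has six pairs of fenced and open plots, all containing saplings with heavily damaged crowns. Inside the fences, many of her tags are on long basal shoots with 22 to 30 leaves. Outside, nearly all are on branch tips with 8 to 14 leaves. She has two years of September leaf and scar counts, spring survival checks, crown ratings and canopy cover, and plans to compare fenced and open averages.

The long basal shoots are concentrated inside the fences, so the two treatments are represented by different kinds of shoot.

Question 1. Why could the planned averages mislead her?

Answer. Very vigorous ash shoots, usually collar sprouts, can have far fewer necrotic leaves in proportion and much better survival than ordinary shoots, even on badly diseased trees. With a sprout fraction f, pooled mortality equals (1 − f) × ordinary mortality + f × sprout mortality. If two fifths of the fenced tags were on sprouts that all survived, fencing would appear to cut mortality by two fifths without helping a single branch.

Question 2. How should she make the comparison?

Answer. She should first plot necrosis and mortality against leaf count and origin within each plot and year. She should then separate vigorous shoots, using more than 20 leaves as a provisional boundary, and compare treatments on ordinary shoots. Deaths from girdling below the annual growth count as missing. She can fit a binomial logit model of necrosis on fencing, plot pair, crown status and cover, linked to a mortality model that adds necrosis probability and defoliation. Both take tree and plot-by-year random effects. Refitting with vigorous shoots included reveals their influence. If too few ordinary shoots remain inside the fences, she needs another season with two branch tips tagged per sapling, replacing dead shoots with branch shoots and dead saplings with symptomatic ones.

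Question 3. If every sprout survives, are those trees recovering?

Answer. She cannot conclude that. With no deaths among n sprouts, mortality could still be about 3/n at the upper 95% limit, or higher when sprouts share trees. Evidence for their advantage is slight and establishes neither a cause nor lasting resistance. She should report them separately and keep following the crowns.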